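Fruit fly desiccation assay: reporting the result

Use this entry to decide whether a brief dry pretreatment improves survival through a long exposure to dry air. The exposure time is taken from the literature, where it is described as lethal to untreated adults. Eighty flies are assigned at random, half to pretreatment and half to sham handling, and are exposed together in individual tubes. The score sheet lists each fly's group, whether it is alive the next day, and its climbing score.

Each survivor on the sheet lived either because of pretreatment or because it would have withstood the exposure anyway. These get confused when a published lethal time stands in for a proper control group, since that time may rest on very few animals. Here forty randomized controls measure untreated survival in the same run, so the ordinary comparison is valid.

1. Count living and dead flies in each group. Keep any surviving controls in the table, because they are part of the baseline.
2. Subtract the control survival fraction from the pretreated fraction, and give a 95% confidence interval. This difference estimates the benefit.
3. Run a two-sided Fisher's exact test on the table. Forty per group exceeds the roughly 26 needed to distinguish 90% from 50% with 80% power, although modest benefits may be missed.
4. Summarize climbing scores for both groups, because living flies may still be impaired.
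5. Report the counts and the conclusion. No separate check of the published exposure time is needed, since no step assumes that it kills every fly.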